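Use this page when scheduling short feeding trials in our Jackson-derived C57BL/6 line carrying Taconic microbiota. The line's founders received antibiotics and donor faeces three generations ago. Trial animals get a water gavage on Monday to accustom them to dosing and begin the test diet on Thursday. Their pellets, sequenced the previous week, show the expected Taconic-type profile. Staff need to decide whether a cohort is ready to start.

A hasty review would see three days between gavage and diet and wrongly reject the cohort as incompletely colonised. That concern applies to freshly depleted mice, in which a gavaged community needs about a week to establish and housing with donors is quicker. These animals acquired their bacteria from their mothers, and Monday's dose is only water. Follow the normal schedule.

1. Match the sequencing report to the cage cards. It documents the community in the actual trial animals, so you need not rely on the founders' records.
2. Complete the routine health and medication check, since illness or recent antibiotics could make that report outdated.
3. Give every group the same water gavage, so that handling stress is comparable.
4. Randomise cages to diets, spreading litters across treatments. Cagemates and littermates share bacteria, which could otherwise be confused with a diet effect.
5. Collect baseline pellets and begin on Thursday. Adding donor cagemates or waiting another week would gain nothing, because the community is already established.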